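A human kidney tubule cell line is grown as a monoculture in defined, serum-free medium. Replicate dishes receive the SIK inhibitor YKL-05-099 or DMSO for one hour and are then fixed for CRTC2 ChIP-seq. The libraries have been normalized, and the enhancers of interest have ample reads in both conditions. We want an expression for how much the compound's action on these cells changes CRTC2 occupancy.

Let vehicle read density be B. Treated density is approximately T = B + D + H, where D comes from drug action on the cells and H from any hormone the drug raises.

In animals, YKL-05-099 can raise parathyroid hormone, making H substantial. Findings vary, so animal work requires checking hormone levels over time and comparing an unrelated inhibitor.

These dishes contain only tubule cells, with no parathyroid tissue to release that hormone. Thus H = 0 and T/B = 1 + D/B. Divide treated by vehicle density as usual, and report the ratio as the compound's effect on the cells.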